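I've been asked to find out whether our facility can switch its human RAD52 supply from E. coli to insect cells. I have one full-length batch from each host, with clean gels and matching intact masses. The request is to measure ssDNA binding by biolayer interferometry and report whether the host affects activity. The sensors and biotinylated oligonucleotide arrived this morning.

Before blaming a host for anything, I need to know what each tube holds. Either host can yield open and closed rings, and my gels and masses cannot tell them apart. Closed rings may bind about an order of magnitude more weakly, so different proportions could mimic altered protein.

Findings vary between labs, and I might have only closed rings. I'll run both batches through a Resource S salt gradient, expecting any open rings first, and identify the peaks by electron microscopy. Then I'll compare matching forms, preferably open, and report the proportions separately.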